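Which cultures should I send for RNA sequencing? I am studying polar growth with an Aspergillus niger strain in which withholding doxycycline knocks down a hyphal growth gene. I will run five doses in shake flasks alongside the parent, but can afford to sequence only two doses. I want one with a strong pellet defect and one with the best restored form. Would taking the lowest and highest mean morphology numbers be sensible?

You could end up choosing on noise. Morphology number (MN) barely moves across doses in at least one strain of this kind, although its pellets gain size, lose elongation and come to make up about as much of the fungal area as the parent's do. Rounding pushes MN up, a simultaneous loss of solidity pulls it down, and size alone has no effect. Cultures that would make an informative sequencing contrast can thus score alike.

The most useful thing you can do is build a table with a row for every dose. Enter diameter, area, aspect ratio, solidity, pelleted share of fungal area and MN, each beside the value for the parent given the same amount of doxycycline. Read down each column before selecting anything. Freeze biomass from every flask when you image it, so that the choice can wait.

Be careful with solidity, which says how completely a pellet occupies its convex envelope. In the strain I mentioned, choosing the highest solidity would favour the less recovered cultures.

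Should your aspect ratio and solidity columns both trend downward, shuffle and anonymise images of around 20 well-outlined pellets per dose for the mutant, and as many for the parent. Judge their fringes, then shave those off in software and measure solidity afresh. Keep to one setting, gentle enough to spare the cores. If the low-solidity cultures have more normal fringes and shaving erases the loss, regard it as outgrowth and drop that column from the ranking. If either the fringes are worse or the loss is still there, score it as a defect. Expect some judgement here, since how often this check gets it right is unknown.

Begin by ordering doses on their resemblance to the parent in diameter, aspect ratio and pelleted share, allowing ties at the top. Sequence the farthest dose and one of the nearest, each with its matching parent control.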